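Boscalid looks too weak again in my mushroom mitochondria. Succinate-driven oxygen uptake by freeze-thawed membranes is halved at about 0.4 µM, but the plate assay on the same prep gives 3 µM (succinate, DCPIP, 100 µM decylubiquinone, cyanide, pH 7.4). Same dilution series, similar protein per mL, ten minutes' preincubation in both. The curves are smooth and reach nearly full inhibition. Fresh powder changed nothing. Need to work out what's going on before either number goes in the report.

My best bet is competition from the decylubiquinone. Boscalid binds at the ubiquinone site of complex II, so 100 µM added quinone can raise its IC50 above that for oxygen uptake, which uses the native pool. Both numbers may be right.

Run boscalid curves at 10, 25, 50 and 100 µM decylubiquinone on one plate, with constant solvent and protein. Use initial rates, with vehicle controls and malonate blanks at each level.

- If the IC50 rises roughly linearly with quinone, that supports competition. Fit the quinone Km from the controls and estimate Ki = IC50/(1 + [Q]/Km), provided simple competition fits. Extrapolation needn't give exactly 0.4 µM, since native quinone competes too.
- If it jumps only at the highest levels, check for cloudiness, as undissolved quinone can sequester boscalid. Use a concentration that stays clear.
- If it stays put, check for losses to plastic by preincubating in glass. Also match temperature and succinate preactivation between assays, since gradual release of bound oxaloacetate distorts rates.

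If the gap persists, preincubate one mixture in a common buffer and split it between the electrode and a DCPIP cuvette to separate handling from assay chemistry.

For a plate assay on native quinone, replace DCPIP and decylubiquinone with 50 µM oxidised cytochrome c and follow malonate-sensitive reduction at 550 nm. Like oxygen uptake, this needs complex III, so repeat with 20 mM glycerol-3-phosphate instead of succinate. A much higher IC50 there places the inhibition at complex II.

Report both original values, labelled as succinate oxidase and succinate:decylubiquinone reductase (DCPIP) IC50s, with the quinone concentration stated. If competition is confirmed, 0.4 µM better reflects potency in native membranes. Compare compounds only within the same assay, at matched enzyme activity.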